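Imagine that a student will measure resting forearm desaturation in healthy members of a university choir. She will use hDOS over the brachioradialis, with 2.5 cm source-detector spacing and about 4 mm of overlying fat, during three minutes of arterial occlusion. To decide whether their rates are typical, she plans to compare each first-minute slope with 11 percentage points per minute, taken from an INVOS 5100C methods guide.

1. What would a hasty conclusion get wrong?

It would call normal singers unusually slow. Both fall and recovery on hDOS run at around half the INVOS speed or less.

2. Does that make hDOS inaccurate?

That remains unsettled. Continuous-wave scattering assumptions and dilution of the hDOS signal by skin and fat are both possible explanations.

3. Which benchmark should she use?

It must match her instrument, probe geometry and muscle, and anything borrowed elsewhere needs piloting first. Here she should compare the slopes with about 4 points per minute.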